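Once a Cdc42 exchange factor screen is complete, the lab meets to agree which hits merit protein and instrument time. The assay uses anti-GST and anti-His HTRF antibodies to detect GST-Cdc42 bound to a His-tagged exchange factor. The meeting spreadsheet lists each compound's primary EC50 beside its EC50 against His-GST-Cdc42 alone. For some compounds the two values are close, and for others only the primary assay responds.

1. Run a His-GST control before rejecting any compound for inhibiting His-GST-Cdc42. The latter contains the drug target, so real binders may affect it, possibly by altering association between GST-dimerised molecules. Until the data arrive, keep those hits.
2. Match the conditions. Adjust His-GST-Cdc42 to give the primary assay's signal, and use His-GST at the same concentration with the same antibodies and buffer, so that dimerisation is comparable.
3. Collect dose responses in all three assays. Use R = 10,000 × emission at 665 nm / emission at 620 nm and percent inhibition = 100 × (Rvehicle − Rcompound) / (Rvehicle − Rbackground). Check donor emission, since optical interference distorts ratios.
4. Remove compounds that inhibit His-GST at doses comparable to the primary assay. Advance those that spare it. Close EC50s in the spreadsheet may reflect a single binding event.
5. Measure binding to GST-free Cdc42 by thermophoresis or SPR, including hits flat in both controls. Support for this triage is limited, and denatured or aggregated target could mislead it.
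6. Finish with bait-normalised co-immunoprecipitation and a cellular Cdc42 activation assay, because a binder may fail either.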